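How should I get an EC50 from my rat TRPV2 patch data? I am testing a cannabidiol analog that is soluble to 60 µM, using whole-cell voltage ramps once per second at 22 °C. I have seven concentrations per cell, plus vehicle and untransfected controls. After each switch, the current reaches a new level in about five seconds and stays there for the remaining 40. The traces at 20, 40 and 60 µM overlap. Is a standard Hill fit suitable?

Yes, it is. For each cell, average the last several ramps at each concentration and subtract the agonist-free current. Then fit I = Imax/[1 + (EC50/c)^h], in which c is the applied concentration and h describes the steepness. Treat −100 and +100 mV as separate curves, check that your controls show no comparable response, and summarize the estimates across cells as values at 22 °C.

The thing to rule out with this channel is a response that never finishes during the application. Weak agonists with little room to raise the dose can leave rat TRPV2 currents creeping upward for minutes at room temperature, even once the channel is sensitized. For those, you would give a single heat ramp to around 60 °C in agonist-free solution and then collect the whole series at 42 °C.

Your currents arrive in five seconds and stay put, so that concern does not apply. Your top three concentrations also show that you have reached the maximum. Use the recordings you have, with no heating step.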